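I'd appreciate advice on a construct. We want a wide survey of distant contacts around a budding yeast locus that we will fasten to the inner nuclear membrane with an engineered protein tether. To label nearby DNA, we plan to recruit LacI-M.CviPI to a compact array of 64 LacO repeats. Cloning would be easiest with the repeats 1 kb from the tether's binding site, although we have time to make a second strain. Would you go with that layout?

Your contacts will come from accessible DNA being methylated as it passes near the array, so they report what that particular position meets. At budding yeast pore attachments, with 256 repeats, an array within about 3 kb detects several-fold to over tenfold fewer distant contacts than one about 6–9 kb away. Local counts barely shift, so a single strain with good local labelling cannot tell you whether placement is costing you contacts.

That effect isn't established for your membrane tether or shorter array, so use the second strain to check. Keep the 1 kb version and put the other array about 6–9 kb from the same anchor, checking both directions for nearby Mlp1 peaks. Match induction, sequencing depth and no-array controls. Then count local contacts separately from those beyond 30 kb or on other chromosomes.

If the offset strain reproducibly gives more distant contacts with similar local counts, placement matters for your tether. In that case, survey with it and credit the contacts to the offset position instead of the tethered locus.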